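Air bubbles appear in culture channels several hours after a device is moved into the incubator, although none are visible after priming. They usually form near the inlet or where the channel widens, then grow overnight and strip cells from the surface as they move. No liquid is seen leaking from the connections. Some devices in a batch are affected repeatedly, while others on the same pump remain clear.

Most likely, dissolved air is leaving the medium as it warms and growing on microscopic pockets left after priming. Rough inlet punches and poorly wetted corners would explain the repeat offenders.

- Equilibrate medium, tubing and devices in the incubator overnight, with the reservoir vented.
- Before coating, prime with 70% ethanol, rinse thoroughly with PBS and, for PDMS, hold about 0.2 bar for 20 minutes with the outlet blocked. Replace blunt punches.
- If the pump withdraws, switch to pushing, since connections can admit air without leaking liquid.
- Keep the incubator humidified to limit evaporation.

Swap tubing and connectors between a good and a bad device to see which carries the fault. If bubbles persist, fit a trap just before the inlet and raise the outlet about 20 cm for back pressure.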